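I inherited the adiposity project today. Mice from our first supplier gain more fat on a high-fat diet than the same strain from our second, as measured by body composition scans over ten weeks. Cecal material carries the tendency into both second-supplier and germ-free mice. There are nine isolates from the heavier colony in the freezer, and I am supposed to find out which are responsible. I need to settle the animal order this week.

Either proven recipient is tempting, but those transfers supplied an entire community. One isolate might need partners that neither recipient has. I should order first-supplier mice and remove their trait with an antibiotic, giving those partners a chance to persist.

I will pilot vancomycin at 0.25 g/L in drinking water for two weeks, sequencing to check that candidates fall while other residents survive. Fat gain must stay suppressed for ten weeks after withdrawal.

Then I will stop the drug and gavage one isolate per group for eight days before starting the diet. Each day I will pellet 10 mL of 48-hour anaerobic culture, resuspend it in 1 mL of saline, and give 200 µL per mouse.

My controls all come from the first supplier: untreated plus saline, antibiotic plus saline, and antibiotic plus pooled isolates. A hit moves fat gain from the antibiotic baseline toward the untreated level.

Support for this design comes from one other trait, so I will repeat any hits. If no drug gives lasting suppression, I will test pools and leave-one-out mixtures in second-supplier mice.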